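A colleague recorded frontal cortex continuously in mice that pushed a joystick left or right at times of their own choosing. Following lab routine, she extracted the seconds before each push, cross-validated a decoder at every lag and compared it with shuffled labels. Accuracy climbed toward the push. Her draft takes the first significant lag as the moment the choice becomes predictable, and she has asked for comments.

The claim does not yet follow. Selecting epochs by their ending makes slow activity separable backward in time, so the onset may reflect only its relaxation time. Shuffling cannot detect this.

She should sample past-only windows regularly across all waits, label them left, right or nothing within several horizons, and retain natural frequencies. Prediction requires lower held-out log loss than a model without neural activity, with side and timing scored separately.

Her existing curve belongs beside a simulation with matching dynamics, in which a rate-matched, independent random gate releases pushes from side-associated states.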